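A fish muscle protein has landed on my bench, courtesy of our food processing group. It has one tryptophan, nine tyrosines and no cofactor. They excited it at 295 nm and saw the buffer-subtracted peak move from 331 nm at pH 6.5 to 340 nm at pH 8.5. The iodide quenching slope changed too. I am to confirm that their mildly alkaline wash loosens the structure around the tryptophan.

Before I call this loosening, I need to know whether raising the pH created a second emitter. Neutral tyrosine is excluded at 295 nm, but tyrosinate absorbs there and emits at 340-345 nm. Although free tyrosine ionizes near pH 10.5, proteins sometimes lower that to 7-8. From 1/(1 + 10^(pKa − pH)), a residue with a pKa of 8 would go from about 3% to about 75% ionized across these samples. That could shift the peak with the tryptophan still buried and push the quenching slope either way. A buffer blank removes none of it.

The deciding experiment is to express a version with the tryptophan replaced and record it at both pH values, matching concentration and settings. Negligible emission would let me interpret their data normally.

If I see a band, I will follow the variant's absorbance at 295 nm through a pH titration, with free tyrosine for comparison, and fit its pKa. A transition near the wash pH would point to tyrosinate. That evidence alone is thin, so I must also check purity and folding. Subtracting the variant gives only an estimate, because the substitution may change the background.

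I would then put 7-azatryptophan at the site by growing a tryptophan auxotroph carrying the gene, washing the cells, starving them for about 30 minutes and supplying the analogue before inducing. With excitation at 310 nm and detection near 380 nm, unlabelled protein must show no band. The labelled protein must also retain its activity and kinetics.

Finally, I would fit anisotropy decays at each pH to r(t) = r₀exp(−t/θ). If θ falls from the whole-protein tumbling time to around 1 ns, the side chain has become mobile, which supports exposure without proving it. If θ matches tumbling in both, I cannot claim that this site loosens.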